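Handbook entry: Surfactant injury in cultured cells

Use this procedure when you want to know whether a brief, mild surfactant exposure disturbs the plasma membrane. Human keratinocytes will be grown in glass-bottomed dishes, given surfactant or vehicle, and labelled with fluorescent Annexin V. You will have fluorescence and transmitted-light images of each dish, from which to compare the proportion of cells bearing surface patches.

1. Confirm the cell type, because it decides the counting rule. Budding yeast digested for staining show Annexin V at bud scars without added stress, and need a chitin co-stain so that patches on rings can be left out. Keratinocytes have neither walls nor bud scars, so ordinary counting applies.

2. Handle surfactant and vehicle dishes alike. The vehicle dish shows how much signal comes from culture and handling alone.

3. Label in calcium-containing binding buffer, since Annexin V needs calcium to bind exposed phosphatidylserine.

4. Image all dishes with the same settings, and define a patch in the same way throughout. Otherwise a difference in exposure could pass for a treatment effect.

5. Note rounded, uniformly bright cells separately, as you normally would, because dying cells also bind the probe.

6. Count every patch wherever it lies, as there are no chitin rings to exclude. Leave out Calcofluor white, and compare the percentage of patch-bearing cells directly between surfactant and vehicle dishes.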